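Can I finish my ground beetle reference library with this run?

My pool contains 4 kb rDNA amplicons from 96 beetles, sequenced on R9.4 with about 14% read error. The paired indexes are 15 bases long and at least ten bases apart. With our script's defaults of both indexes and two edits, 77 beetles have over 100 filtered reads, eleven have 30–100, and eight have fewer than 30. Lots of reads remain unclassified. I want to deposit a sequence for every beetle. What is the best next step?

Keep your current assignments for the 88 beetles with at least 30 reads. Try three edits for the other eight, and resequence any that stay below 30. Add the middle eleven to that run to bring them past 100.

Resist emptying the unclassified pile by allowing four edits. Ten-base spacing protects you only when the index is found in the right place and has few errors, and indels erode that margin. The extra reads would include other beetles' DNA, which can turn a handful of consensus errors into dozens.

Before building and polishing, search each beetle's reads against local references. Other species from the pool point to index crossover, whereas prey, mites and fungi can carry perfectly correct indexes.

These limits are not well established across pipelines. Check yours by sorting at several tolerances and staying below any jump in wrong taxa or unused index pairs. Also build consensuses from repeated subsamples of a few deep bins and compare them with independent sequences. If accuracy is still improving at 100 reads, raise your target.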